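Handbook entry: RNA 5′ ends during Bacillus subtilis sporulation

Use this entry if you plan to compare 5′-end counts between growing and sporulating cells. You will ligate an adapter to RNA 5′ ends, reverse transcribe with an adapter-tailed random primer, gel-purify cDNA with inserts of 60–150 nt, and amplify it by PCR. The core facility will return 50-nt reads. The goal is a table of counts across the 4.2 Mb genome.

1. Search a sample of raw reads for the 3′ adapter and plot where it starts. Random-primed 5′-end libraries can contain many inserts shorter than their gel slice implies. Full-length matching discards reads that run into adapter, undercounting loci that mostly yield short inserts. Whether B. subtilis libraries behave this way is unsettled, so let your reads decide.

2. If adapter is rare and nearly everything aligns, use ordinary full-length alignment and stop here. If adapter is common, continue. If you cannot check, rescue the unaligned reads anyway and store their counts separately.

3. Match whole reads exactly and set the matches aside. Remove one base from the 3′ end of the rest, match again, and repeat. This removes adapter while preserving the end you are measuring. Adapter trimming is a reasonable alternative.

4. Start with a minimum of 14–16 nt, and keep only lengths where real reads map clearly more often than shuffled ones. A k-base sequence has about 2G/4^k chance matches in G bases, which here is about 0.03 at 14 nt.

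5. Count 5′ positions by strand and matched length, since pooling can hide differences between loci. Give a read with n locations 1/n at each, so it counts once overall. Keep a unique-only table too.

6. Label an insert short only if adapter follows the match, because sequencing errors also stop matches. If too few bases remain to identify adapter, keep the position without an insert length.

7. At each length, score promoter sets and non-promoter controls as (reads in the regions / all mapped reads of that length) / (total region length / G). This puts them on a scale where uniform coverage is 1.

8. Report insert lengths, since a short insert need not come from a short RNA. Accept differences between regions when they persist in uniquely mapped reads of trusted lengths.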